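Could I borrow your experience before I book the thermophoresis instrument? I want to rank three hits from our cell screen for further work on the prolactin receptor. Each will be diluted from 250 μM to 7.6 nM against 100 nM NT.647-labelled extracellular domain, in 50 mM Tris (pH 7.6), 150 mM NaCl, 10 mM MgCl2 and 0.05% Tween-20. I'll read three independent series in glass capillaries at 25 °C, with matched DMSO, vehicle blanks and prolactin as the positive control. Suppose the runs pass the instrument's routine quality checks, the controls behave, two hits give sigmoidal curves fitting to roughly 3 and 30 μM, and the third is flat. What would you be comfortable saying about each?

Let's start with the concentration window. Our 100 nM receptor is thirtyfold below the tighter fitted value, so ligand depletion is negligible. At 250 μM, simple binding gives about 99% occupancy for a 3 μM compound and 89% for a 30 μM compound. The weaker curve's plateau will be less well defined, but hardly enough to erase a tenfold gap.

Could we get those curves without binding? Compounds can aggregate, quench the dye or fluoresce themselves. However, we have Tween to discourage aggregation and sticking, a far-red label where few compounds emit, and matched DMSO. Interference large enough to produce a whole sigmoid would usually disturb the initial fluorescence, capillary scans or traces. With those checks passing, binding is the likelier explanation.

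Now we turn to the flat trace. We only see binding if it changes the labelled protein's movement or fluorescence on heating, and a small molecule can bind silently even when prolactin gives a good response. It could also act on a part of the receptor missing from our construct, or elsewhere in the cell.

So we can book the instrument. With those results, we would say that the first two hits bind the labelled extracellular domain with apparent dissociation constants of roughly 3 and 30 μM, and prioritise them in that order. The third shows no detectable binding up to 250 μM under these conditions, so it ranks last on this evidence. Whether binding explains the cellular activity is our next experiment.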